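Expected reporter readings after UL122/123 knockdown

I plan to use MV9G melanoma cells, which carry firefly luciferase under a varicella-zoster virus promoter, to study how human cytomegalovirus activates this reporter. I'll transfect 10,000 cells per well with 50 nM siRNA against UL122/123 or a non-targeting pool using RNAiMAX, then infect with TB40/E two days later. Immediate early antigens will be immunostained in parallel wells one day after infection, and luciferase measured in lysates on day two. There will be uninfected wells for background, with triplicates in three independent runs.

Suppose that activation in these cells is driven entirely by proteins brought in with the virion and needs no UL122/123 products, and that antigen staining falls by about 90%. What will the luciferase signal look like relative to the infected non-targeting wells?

The siRNA destroys UL122/123 transcripts made after infection, but it does not block entry or remove proteins already packaged in the virion. Both sets of wells therefore receive the same dose of the activating proteins. Under your assumption, the 90% fall in immediate early staining shows that the knockdown worked, but removes nothing that the reporter needs. Reading at two days also leaves little opportunity for progeny virus to add a second round of activation in the control wells, since cytomegalovirus takes roughly three days to release appreciable progeny.

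Could the siRNA lower luciferase through an off-target effect? It would need a chance match to the reporter transcript, or to a host gene on which reporter expression or cell survival strongly depends. Such effects are sequence-specific and usually modest, and nothing here suggests one. The non-targeting pool already accounts for the general effects of RNAiMAX and 50 nM RNA, so there is no good reason to predict a drop.

After subtracting the uninfected background and normalizing within each run, you should expect **luciferase in the knockdown wells to be about the same as in the infected non-targeting wells, roughly 100% of control** within experimental scatter. Both will be well above uninfected background, despite the loss of most immediate early antigen staining.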